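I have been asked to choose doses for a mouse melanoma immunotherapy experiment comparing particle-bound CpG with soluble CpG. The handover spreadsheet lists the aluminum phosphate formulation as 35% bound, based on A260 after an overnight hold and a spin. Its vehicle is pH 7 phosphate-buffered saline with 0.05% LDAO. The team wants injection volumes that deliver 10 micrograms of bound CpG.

Every volume depends on that 35%, and I doubt a negative adjuvant holds so much negative oligonucleotide. LDAO at this concentration can take CpG out of neutral saline, apparently by precipitation, with nothing visible. I could end up dosing precipitate and crediting the response to adsorption. The aluminum-free arm could be affected too, so it may be neither fully soluble nor a sound reference.

Reports are mixed and the mechanism is inferred, so I need our own check. I will put aluminum-free CpG through the same hold and spin with no LDAO, the antigen's carryover and 0.05%. Recovery is each blank-corrected supernatant reading divided by the detergent-free one.

Only conditions with full recovery within replicate error qualify for calculating f = 1 − (supernatant/control). The volume is then 10 micrograms/(f × total CpG concentration).

If f proves tiny, I will propose loading CpG onto aluminum hydroxide in about 2 mM phosphate before adding antigen. I will withhold doses until I have checked the complete formulations over their storage period.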